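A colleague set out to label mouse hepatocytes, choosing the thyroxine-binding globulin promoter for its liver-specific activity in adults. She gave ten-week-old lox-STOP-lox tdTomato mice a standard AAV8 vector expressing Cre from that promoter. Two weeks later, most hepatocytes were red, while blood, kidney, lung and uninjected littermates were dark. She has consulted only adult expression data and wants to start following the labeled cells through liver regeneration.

Establish first when Cre became available, which here was at ten weeks of age. Adult expression misleads when an inherited Cre fires in the embryo. Thus Tnfrsf17 (BCMA), restricted to antibody-secreting cells by adult direct reporter but briefly transcribed at the 4- to 8-cell stages, yields a Cre that marks the entire mouse. Inherited drivers therefore need checking at each stage from before implantation until shortly afterward.

Her mice contained no Cre as embryos, so that search is unnecessary. Her tissue survey supports hepatocyte labeling, and she should begin the regeneration experiment.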